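A shallow slope in a stride-divergence plot is easily mistaken for stable walking. However, different signals stop rising at different times, so a fitting window suited to foot pressure position can include the plateau for vertical force and flatten its slope.

Likewise, clinical Candida isolates can appear harmless in a medium chosen for host cells, because it scarcely supports their invasive filaments, while the reference strain still causes damage. Both readings confuse the subject with its fit to a fixed setting.

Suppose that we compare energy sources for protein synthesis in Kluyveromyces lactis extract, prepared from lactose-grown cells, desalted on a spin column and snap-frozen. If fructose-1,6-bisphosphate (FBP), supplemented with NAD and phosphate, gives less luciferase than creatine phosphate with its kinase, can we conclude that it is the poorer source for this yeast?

Only for desalted extract. The column corresponds to the window or medium, and FBP to the ill-served subject, since it needs glycolysis, which probably loses essential small molecules there. The kinase system bypasses that pathway. In Pichia, limited evidence puts FBP about twofold ahead once desalting is omitted. For Kluyveromyces, that possibility needs checking.

1. Remake the extract without gel filtration or dialysis. Added NAD and phosphate appear to be no replacement in Pichia.
2. Desalt half, and test both sources in both halves at 20 mM, with 35% extract and one reporter.
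3. Run crude reactions with and without NAD, which can lower Pichia yields.
4. Reject FBP only if it still loses after each source is tuned separately.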